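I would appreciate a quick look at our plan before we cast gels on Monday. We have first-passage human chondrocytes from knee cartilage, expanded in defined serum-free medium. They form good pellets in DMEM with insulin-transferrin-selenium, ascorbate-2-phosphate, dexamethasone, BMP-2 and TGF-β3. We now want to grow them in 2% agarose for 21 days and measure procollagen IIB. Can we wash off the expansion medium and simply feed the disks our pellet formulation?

Yes, you can. That switch is risky for bone marrow mesenchymal stem cells expanded without serum, which can die in agarose on pellet medium and benefit from retaining 5% expansion medium during induction. Your cells are chondrocytes, which survive those conditions without the supplement.

Wash and embed them as planned, and use your existing formulation. Feed daily for the first three days and every two to four days thereafter. Do your usual viability check on an intact disk, then measure procollagen IIB among live cells on day 21.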